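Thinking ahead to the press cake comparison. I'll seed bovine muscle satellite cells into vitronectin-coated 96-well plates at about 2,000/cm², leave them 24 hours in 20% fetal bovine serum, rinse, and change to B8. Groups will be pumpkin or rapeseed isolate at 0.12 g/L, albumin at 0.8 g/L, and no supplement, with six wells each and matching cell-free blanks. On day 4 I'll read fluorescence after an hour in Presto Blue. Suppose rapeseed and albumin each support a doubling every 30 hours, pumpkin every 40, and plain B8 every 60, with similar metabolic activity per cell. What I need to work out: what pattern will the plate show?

With similar activity per cell, blank-subtracted fluorescence should follow cell number. Counting day 4 from seeding gives 72 hours in the test media, so rapeseed and albumin expand about 5.3-fold, pumpkin 3.5-fold and plain B8 2.3-fold.

Crowding could flatten that pattern if the fastest wells reached confluence early enough for the others to catch up. Even allowing a full doubling during the day in serum, though, I'd start treatment at 4,000/cm² and finish at about 21,000/cm². These cells need roughly 50,000/cm² or more to form a confluent sheet. If I count day 4 from the medium change, the same generous estimate gives about 37,000/cm², still short of that. Contact inhibition won't hide the differences at this seeding density.

The expected ranking holds. Rapeseed and albumin will be level at the top, at about 2.3 times the plain B8 signal, with pumpkin between at about 1.5 times. After a full 96 hours in the test media, those ratios would be about 3.0 and 1.7.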